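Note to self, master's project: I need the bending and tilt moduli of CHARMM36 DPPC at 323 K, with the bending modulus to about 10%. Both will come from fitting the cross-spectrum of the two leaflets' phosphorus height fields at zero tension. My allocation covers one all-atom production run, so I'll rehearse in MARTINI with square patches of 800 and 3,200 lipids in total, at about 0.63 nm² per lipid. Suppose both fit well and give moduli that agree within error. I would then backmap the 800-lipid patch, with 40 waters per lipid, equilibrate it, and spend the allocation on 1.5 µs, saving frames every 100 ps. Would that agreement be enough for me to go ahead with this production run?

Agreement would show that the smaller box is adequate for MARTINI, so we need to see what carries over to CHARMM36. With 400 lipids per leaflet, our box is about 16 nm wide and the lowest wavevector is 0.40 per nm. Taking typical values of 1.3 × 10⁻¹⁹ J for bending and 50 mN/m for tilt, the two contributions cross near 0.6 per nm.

Shells above that crossover help only if our observable still reports bending and tilt there. Writing each leaflet's height as a shared undulation plus or minus a thickness displacement, we find that the cross-spectrum is undulation power minus thickness power. Undulation power falls steeply with wavevector, so the subtraction eventually matters. Where it takes over is a third unknown in our fit, and a coarse-grained model need not place it correctly.

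The algebra stops there, without telling us whether MARTINI errs on the safe side. Only simulation experiments supply the answer, which, on limited evidence, is that it does not. For DPPC, at least, the leaflets lose their correlation around 0.8 per nm in CHARMM36, against about 1.1 in MARTINI. Our third shell is already at 0.79, leaving two safely usable shells for three parameters. Since the required lipid count goes as the inverse square of that limit, we need nearly twice as many lipids just to match the rehearsal.

The agreement is therefore not enough. We should build about 1,800 lipids, accept roughly 670 ns for the same cost, and fit both moduli and the decoupling wavevector to the four or five lowest shells. Slow atomistic undulations may still limit precision, so we should take our error bar from the production trajectory itself.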